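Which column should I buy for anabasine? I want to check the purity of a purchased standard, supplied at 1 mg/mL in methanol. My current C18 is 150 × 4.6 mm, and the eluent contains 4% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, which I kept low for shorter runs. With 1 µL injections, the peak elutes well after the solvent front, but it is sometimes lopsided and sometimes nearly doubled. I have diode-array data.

Swapping columns is the natural first move, but it leaves the likeliest cause in place. Your protonated base is retained with the help of a chaotropic counterion. When that ion is scarce, a methanol injection smaller than a thousandth of the void volume can give erratic shapes despite good retention.

Bring the salt up to 20 mM in the aqueous portion, and dilute the standard with eluent if sensitivity permits. Recover your short runs with more acetonitrile or a warmer column. Should you have to keep both the methanol and the low salt, try 0.5 µL.

Then superimpose about six injections at your real solvent, volume and top concentration, looking at width, tailing and shoulders as well as area. If they differ, inject equal masses in methanol and in eluent, then vary volume at constant mass, to tell solvent effects from overload. Compare UV spectra before reporting a second peak as an impurity, since it may be anabasine itself.

This guidance comes from nicotine on one C18 brand, so those checks matter for your compound.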